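Does a purified complex contain everything that it held in the cell? A myosin motor isolated on beads may keep one tightly bound accessory chain yet show no calmodulin, although calmodulin occupies most such sites on the active motor. The washes probably remove it each time it briefly detaches.

More generally, any separation that prevents rebinding favours long-lived contacts, and the survival of one partner says little about another.

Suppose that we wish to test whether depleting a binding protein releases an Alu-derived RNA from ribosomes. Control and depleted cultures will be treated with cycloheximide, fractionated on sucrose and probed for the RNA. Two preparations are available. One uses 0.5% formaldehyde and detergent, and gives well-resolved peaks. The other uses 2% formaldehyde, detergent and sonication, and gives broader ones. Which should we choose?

Sedimentation, like washing, continually carries a particle away from whatever has fallen off it. The ribosomal subunits resemble the motor and its tight chain, so their crisp peaks cannot vouch for the RNA, which may behave like calmodulin. If much of it escapes in the control, depletion will have little left to release, and the protein may be wrongly judged dispensable. Resupplying the missing partner, as one does for myosin, would not show what was bound in the cell.

Start from the second preparation. Mild fixation can be far too weak for a labile RNA, which may need 2% formaldehyde for 10 minutes at room temperature. Sonication then opens the toughened cells while sparing fixed polysomes. Because the optimum may differ between systems, test control cells at 0, 0.5, 1, 2% and one higher dose. Accept the lost resolution, and use the dose where retention at 40S and heavier flattens, or the strongest compatible with efficient lysis.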